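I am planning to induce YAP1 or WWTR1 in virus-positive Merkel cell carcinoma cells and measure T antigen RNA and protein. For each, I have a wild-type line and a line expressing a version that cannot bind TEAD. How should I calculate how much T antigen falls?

Add a same-vector inducible GFP line as your reference. The mutants can push T antigen up while the wild-type proteins push it down, so a mutant baseline inflates repression. A halving set against a hypothetical 1.5-fold rise looks like a threefold drop.

Take log2(induced/uninduced) for every line, subtract GFP's value, and report each construct separately with a two-sided test. A wild-type decrease alongside a flat or rising mutant supports a TEAD requirement. Evidence for the rise covers few cell lines, so measure its size in yours.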